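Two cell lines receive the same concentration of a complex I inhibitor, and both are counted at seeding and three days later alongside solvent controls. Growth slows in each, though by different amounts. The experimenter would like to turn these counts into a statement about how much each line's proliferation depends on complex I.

Start from what produces a count. Roughly, lost growth combines three things: how much complex I was blocked, how much the cell needs it, and whatever else the compound harms. Isolating need requires complete blockade and negligible other harm.

Equal concentrations cannot guarantee the first condition. Depending on the compound, the required dose may differ about twofold or twentyfold between models, and the evidence is too sparse to predict it from species alone. Blockade must therefore be read from oxygen use. Expose each line to graded doses, followed by oligomycin, a pretitrated amount of FCCP, and rotenone/antimycin A. Keep the smallest dose whose FCCP rate sinks to the rotenone/antimycin floor. Basal respiration will not serve, because it can vanish while uncoupled capacity remains.

For the second condition, remove the target, so that only other harm is left. Culture isogenic complex I knockouts at the chosen dose for 72 hours with pyruvate and uridine, and compute:

Inhibition (%) = 100 × (1 − treated fold growth / vehicle fold growth).

A knockout value near zero supports specificity even at tens of micromolar. The parental value then estimates dependence in that medium.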